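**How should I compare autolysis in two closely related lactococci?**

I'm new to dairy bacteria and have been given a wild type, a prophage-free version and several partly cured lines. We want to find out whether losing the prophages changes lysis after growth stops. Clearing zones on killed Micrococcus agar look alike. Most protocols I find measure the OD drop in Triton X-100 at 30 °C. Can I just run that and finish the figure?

**Best answer**

Run it as one of four conditions, and make sure another is **37 °C with no detergent**. Triton speeds things up by permeabilizing membranes, so any difference that relies on the membrane may vanish. Plain buffer at 30 °C has a different weakness, which is that lysis can be too slow to tell strains apart. Warming gives you more lysis without adding detergent.

1. Start at least three separate cultures of each strain and harvest around OD600 0.6.
2. Centrifuge for 15 minutes at 5,000 × g and 4 °C. Wash once with 50 mM potassium phosphate, pH 7.0, then adjust to roughly 0.7 in the same buffer.
3. Load one plate for 30 °C and another for 37 °C. On each, include every suspension both plain and with 0.05% Triton. If you must trim, cut extras such as heat-killed cells and protect the two warm conditions.
4. Measure OD600 every 15 minutes, and keep going if the curves have hardly moved.
5. Subtract blanks and calculate percentage lysis as 100 × (1 − OD at time t/OD at the start).
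6. Compare strains under matching conditions, ask whether the gap exceeds the spread among cultures, and do it all again another day.

Two flat curves are inconclusive. Given your matching zones, separation only without Triton would suggest a membrane effect, whereas separation in Triton too would make hydrolases or the wall likelier. Don't assume the cured strain will be slower, as prophages can protect cells even though they encode lysins.

If a condition separates the pair, screen your partly cured lines there. Then put the candidate prophage back to rule out mutations picked up during curing.

This advice comes from one family of strains, and the membrane explanation is unproven. Test growing cultures or cheese directly if those matter to you.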